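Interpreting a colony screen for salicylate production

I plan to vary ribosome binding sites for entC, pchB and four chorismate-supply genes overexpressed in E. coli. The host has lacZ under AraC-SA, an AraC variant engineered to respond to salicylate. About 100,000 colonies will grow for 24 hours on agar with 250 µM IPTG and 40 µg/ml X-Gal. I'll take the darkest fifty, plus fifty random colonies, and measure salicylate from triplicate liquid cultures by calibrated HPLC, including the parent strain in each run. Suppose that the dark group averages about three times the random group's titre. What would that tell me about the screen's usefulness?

The screen is useful if choosing colonies by colour gives better producers than choosing them by chance, and your design tests that directly. The random fifty estimate the library average, and both groups are grown and measured in the same way. With fifty clones per group in triplicate, a threefold difference is very unlikely to be noise, unless one or two extreme clones carry the mean, which the individual titres will show.

One might wonder whether AraC-SA also responds to chorismate or isochorismate, so that colonies accumulating intermediates turn blue. For that to defeat the screen, colour would have to be largely unrelated to salicylate output, and the dark group would then have titres close to the random group's. Your titres come from calibrated HPLC, which measures salicylate independently of the sensor. Any response to precursors could only have cost you some picks, and that cost is already included in the threefold figure.

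Colour need not rank the best clones accurately, since X-Gal staining saturates and varies with colony size, so the final choice should rest on the HPLC values. The parent in each run will tell you which clones improve on your starting strain.

The result would show that the screen works as an enrichment step. It picks out, from about 100,000 colonies, a manageable set averaging three times the library's titre in liquid culture, and the best of those are worth taking forward.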